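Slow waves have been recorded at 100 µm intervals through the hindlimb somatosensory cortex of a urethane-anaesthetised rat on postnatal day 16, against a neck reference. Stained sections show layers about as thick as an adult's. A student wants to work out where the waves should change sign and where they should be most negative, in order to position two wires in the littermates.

Synaptic current entering cells makes nearby tissue negative, while its return makes other depths positive. Reversal depth therefore follows the dominant currents, even when layer thickness is unchanged. Strong middle-layer sinks give adults a layer V peak and reversal near 400 µm. Here those sinks are immature, leaving a layer VI generator, so negativity peaks in VI and reversal occurs gradually around 750–900 µm, in IV–V. Copied or scaled adult depths consequently fall too shallow. Locate the 0.5–3 Hz power trough, confirm opposite signs across it, and straddle it, starting near 200 and 1,550 µm.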